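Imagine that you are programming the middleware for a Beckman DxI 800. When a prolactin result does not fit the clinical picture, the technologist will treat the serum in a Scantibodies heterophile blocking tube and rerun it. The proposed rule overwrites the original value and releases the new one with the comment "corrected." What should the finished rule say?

Blocking can create a falsely high result. These tubes do it to LH on this analyzer in some children's sera, occasionally by tenfold to fortyfold, and prolactin is not necessarily exempt. So before enabling your rule, compare an hour in blocking tubes with an hour in plain tubes across 12 to 15 low-prolactin sera. Any repeatable, blocker-only doubling disqualifies blocked values as corrections. Whatever you find, program a hold on every rise, order both aliquots on a differently designed platform, and suppress any blocked value that has climbed well above its readings.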